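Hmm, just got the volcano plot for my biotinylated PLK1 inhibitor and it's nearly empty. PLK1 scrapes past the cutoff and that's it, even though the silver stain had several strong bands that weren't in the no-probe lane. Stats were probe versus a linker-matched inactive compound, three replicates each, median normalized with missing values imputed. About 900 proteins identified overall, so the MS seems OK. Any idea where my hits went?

My bet is that your inactive compound pulls down those bands too. The gel compared probe with no probe, whereas the volcano compared it with the analogue, so shared binders cancel out. Plot raw, unimputed intensities for PLK1 and the most abundant proteins across all six samples, then check these in order.

1. If they are high in both groups, they bind the scaffold or linker, or the control retains activity. Run probe, inactive and no-probe lanes side by side to confirm. Some could be real off-targets. Look for BRD2, BRD3 and BRD4, since kinase inhibitors can occupy their bromodomains and a kinase-inactive analogue may still do so. If they are enriched over no-probe beads, treat them as putative direct binders and test for displacement with the BET inhibitor JQ1.

2. If they are present with probe but missing in controls, imputation may have erased the difference or inflated the variance. List proteins found in all three probe samples and no controls separately, and use limma for the rest. Avoid mean or nearest-neighbor imputation.

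3. If enrichment disappears after normalization, the probe samples probably contained more protein overall. Normalize on background binders or endogenous biotinylated carboxylases instead.

4. If one replicate has little PLK1, check for a failed pulldown or label swap.

If reanalysis doesn't help, compare probe alone with probe after 30 minutes of preincubation with 10 to 20 µM free parent inhibitor, ideally with four replicates. Nocodazole-arrested cells will give you more PLK1. Should only PLK1 be competed, your probe may simply be selective.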